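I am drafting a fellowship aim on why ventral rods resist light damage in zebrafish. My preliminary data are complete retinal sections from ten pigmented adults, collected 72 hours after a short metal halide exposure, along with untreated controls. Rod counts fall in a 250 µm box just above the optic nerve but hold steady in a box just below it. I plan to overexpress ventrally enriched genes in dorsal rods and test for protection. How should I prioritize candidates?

First establish whether ventral rods were spared. The nerve exits well below the middle of the retina, so your upper box may be sampling damaged ventral tissue, while the lower box simply misses the narrow lesion.

Measure the entire arc in each section and set its halfway point to zero, with ventral positions negative. Plot both boxes and the nerve on this scale. Then outline the rod lesion using one criterion throughout, for example a rhodopsin drop of 50% or more relative to the corresponding control location. Express its length below zero and above zero as percentages of the half arc. Compare these within animals, including matched anterior and posterior sections where available. Give any cone markers their own maps, as their asymmetries can differ.

If the rod lesion runs mostly below zero, the premise for choosing ventral genes is gone, and the aim needs rewriting. If it remains mostly dorsal after allowing for tracing error, you have a positional difference. That could still reflect where the light landed, so test intrinsic resistance before ranking candidates.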